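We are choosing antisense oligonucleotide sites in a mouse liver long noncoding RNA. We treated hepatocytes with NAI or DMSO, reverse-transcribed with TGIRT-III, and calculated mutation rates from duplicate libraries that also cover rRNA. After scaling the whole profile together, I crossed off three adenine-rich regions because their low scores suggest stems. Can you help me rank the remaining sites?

Put those three regions back for now. With NAI and TGIRT-III, adenine can show the smallest mutation increase, despite responding strongly in other protocols, so shared scaling can make open sites look paired. Evidence for this is limited, so check your libraries. Before normalizing, compare treated-minus-control rates for each base at accessible, unpaired rRNA positions. If adenine lags there in both replicates, suspect the assay. Rank all candidate regions again using only cytosine, guanine and uracil, and never reject a site solely because its adenines are quiet.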